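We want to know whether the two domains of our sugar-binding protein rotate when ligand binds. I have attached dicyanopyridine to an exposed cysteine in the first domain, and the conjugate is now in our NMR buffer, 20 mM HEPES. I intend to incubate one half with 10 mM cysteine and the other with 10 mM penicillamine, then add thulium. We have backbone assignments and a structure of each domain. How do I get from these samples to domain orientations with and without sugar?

First build complete tags by using 0.5 M aminothiol in the presence of 300 mM NaCl. Every orientation you calculate depends on a defined metal site, which requires both nitriles to react. Although millimolar reagent serves for similar ligations, in your buffer it would probably convert neither. Adding only salt would tend to leave a half-built site.

1. Transfer the conjugate into 50 mM Tris-HCl and 300 mM NaCl at pH 7.5.
2. Bring each half to 50 µM protein, 0.5 M cysteine or penicillamine, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP. With the pH adjusted to 7.5, hold at 25 °C for 30 minutes.
3. Require a mass increase over the conjugate of 208 Da for cysteine or 264 Da for penicillamine. Half that increase means one nitrile remains, so check the salt and aminothiol levels first. The benefit of salt is known only qualitatively. If your protein needs milder conditions, vary both levels and track conversion over time.
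4. Return to HEPES only when the masses are right.
5. Quantify at 280 nm, increasing the protein's coefficient by 6850 M⁻¹ cm⁻¹ for the cysteine tag or 5400 for the penicillamine tag.
6. Add about 0.6 thulium ions per tag, as much more risks broadening and precipitation. Make matching references with diamagnetic yttrium.
7. Record spectra with and without saturating sugar, and subtract the reference shifts to obtain pseudocontact shifts.
8. For each tag and state, fit a tensor to the first domain. Then position the second domain as a rigid body against both tags' data, whose different tensors help resolve ambiguous solutions.

Report a rotation only if it exceeds the fitting uncertainty. If no single orientation fits, consider motion between the domains.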